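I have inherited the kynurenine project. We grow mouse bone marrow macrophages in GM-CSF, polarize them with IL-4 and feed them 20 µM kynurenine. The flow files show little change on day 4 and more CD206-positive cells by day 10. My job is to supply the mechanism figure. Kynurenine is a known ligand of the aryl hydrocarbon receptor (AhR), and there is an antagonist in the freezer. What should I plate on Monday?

I should block kynurenine's conversion and see whether quinolinate bypasses the block, before touching that antagonist. Ten days gives macrophages ample time to make quinolinate, which is my likelier mediator. An AhR experiment alone cannot tell me which molecule is acting.

I need six conditions: vehicle, 20 µM kynurenine and 20 µM quinolinate, each with and without UPF648 to inhibit kynurenine 3-monooxygenase. I'll stain for CD206 on days 6 and 10, since a mediator should act before its precursor does. I'll also save cells and medium for mass spectrometry, because the block is only interpretable if quinolinate falls.

If the inhibitor silences kynurenine while quinolinate still works, I'll pursue the proposed route, in which released quinolinate activates NMDA receptors, Foxo1 is phosphorylated and lost, and PPARγ is freed to raise CD206. The receptor evidence is mostly pharmacological, so I'll want a knockdown too.

If kynurenine still works under a verified block, direct signaling or another metabolic branch moves to the front. Neither outcome excludes some AhR contribution, so I'll keep the antagonist for afterward.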